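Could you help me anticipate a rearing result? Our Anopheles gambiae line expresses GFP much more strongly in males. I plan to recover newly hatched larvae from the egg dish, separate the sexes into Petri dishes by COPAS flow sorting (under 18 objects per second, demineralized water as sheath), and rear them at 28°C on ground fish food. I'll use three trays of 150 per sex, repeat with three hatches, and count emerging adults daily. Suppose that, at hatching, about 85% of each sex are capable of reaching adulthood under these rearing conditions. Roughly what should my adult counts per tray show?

At 85% survival, you should get about 128 adults from each tray of 150, for either sex. Chance alone gives a standard deviation of roughly four or five, so most trays should yield about 119 to 136, with some extra spread between hatches. Males will tend to emerge slightly earlier, so keep counting until the last pupae have emerged.

Counts would fall below this if pressure, shear or the laser injured larvae that would otherwise have survived. However, COPAS is built to handle intact small organisms. It runs at low pressure through a channel wider than a first instar, and each larva crosses the laser in roughly a millisecond or less. Demineralized water is harmless over such a short exposure, and both sexes take the same route through the instrument.

Any sorting losses should therefore be too small to see against ordinary tray variation. Expect roughly 128 adults per tray, or about 1,150 of each sex across its nine trays.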